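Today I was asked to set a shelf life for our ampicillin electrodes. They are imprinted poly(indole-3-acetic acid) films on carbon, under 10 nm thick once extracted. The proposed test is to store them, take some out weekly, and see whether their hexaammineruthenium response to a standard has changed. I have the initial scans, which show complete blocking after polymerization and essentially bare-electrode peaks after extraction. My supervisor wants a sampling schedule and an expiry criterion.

An expiry criterion needs a signal that would change if the binding sites failed. I doubt I have one. Hexaammineruthenium already reacts as though the extracted film were absent, so it may give the same peak with full, empty or ruined sites. I could record months of apparent stability. The original blocking only describes the thicker, tighter film before extraction.

I will start with ferricyanide, because this anionic coating should still impede it. On imprinted and non-imprinted electrodes, I will compare both probes at four stages: bare, polymerized, extracted (I₀) and after ampicillin incubation (I). I want I₀ to recover appreciably yet remain clearly below bare, and S = (I₀ − I)/I₀ to exceed the control convincingly. If ferricyanide also recovers fully, I will check whether extraction is damaging the coating. The comparison matters because the probe preference rests on a single polymer and template.

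Only then will I begin storage, testing unused electrodes weekly. I will define expiry by a preset allowable loss in S and in its margin over equally aged controls.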